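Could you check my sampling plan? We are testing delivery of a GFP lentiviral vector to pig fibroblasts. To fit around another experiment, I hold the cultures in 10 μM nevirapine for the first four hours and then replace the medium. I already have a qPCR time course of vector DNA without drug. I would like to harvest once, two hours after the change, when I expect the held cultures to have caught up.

Plan for little new DNA at two hours. Synthesis can stay suppressed after nevirapine leaves the medium, although the evidence is narrow and pig fibroblasts may recover faster.

Before choosing a single harvest, run untreated, pulsed and continuously treated wells with matched medium changes. Measure early and late cDNA at removal, hourly afterward and the next day, all against one untreated reference. A rise above the continuous wells shows a restart. Compare its slope with the untreated culture's initial rise, and choose your harvest from the recovery you actually observe.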